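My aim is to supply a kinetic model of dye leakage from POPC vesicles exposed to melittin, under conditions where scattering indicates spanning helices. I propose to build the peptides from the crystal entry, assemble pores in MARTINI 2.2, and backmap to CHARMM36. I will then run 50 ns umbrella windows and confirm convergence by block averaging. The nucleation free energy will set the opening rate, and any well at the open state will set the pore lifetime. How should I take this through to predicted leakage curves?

Feeding one converged profile into the model is routine, but here it would pass along an unnoticed dependence on secondary structure assignment. These windows do not erase the starting structures. In cholesterol-free POPC, the crystal's kink gives a free energy about 25 kJ/mol higher than a continuous helix, and only the helix gives a metastable pore. Both look converged. With a rate proportional to exp(−ΔG/RT), that gap means about four orders of magnitude at room temperature.

Because labs disagree about the effect, check it before modeling anything. Given the scattering, make the helix your default, with 60° proper dihedrals and 400 kJ/mol force constants throughout the backbone, ends and all. Keep the kinked preparation as an otherwise identical comparison, and run each in three independent replicas. Compare pore occupancy and peptide shapes after 50 ns at atomistic resolution, and obtain both profiles whatever you see.

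The helical value may be too low, so let the comparison decide. If the profiles agree within replica error, model leakage with the helix. Otherwise, present two sets of leakage predictions as dependent on preparation.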